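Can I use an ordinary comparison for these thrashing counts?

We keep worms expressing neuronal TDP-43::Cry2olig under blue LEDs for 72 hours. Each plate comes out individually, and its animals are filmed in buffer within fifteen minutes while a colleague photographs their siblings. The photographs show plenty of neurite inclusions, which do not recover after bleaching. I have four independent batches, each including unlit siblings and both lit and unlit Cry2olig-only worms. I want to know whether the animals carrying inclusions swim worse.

Yes, the usual comparison suits this design.

Trouble arises when a long dark interval separates induction from testing. In worm neurons, these inclusions can show no recovery from bleaching six hours after the lamps go off, yet dissolve at around twelve, and the signal eventually becomes mostly nuclear. Someone testing the next day could therefore be studying animals that have lost them. Reports differ between labs, so anyone planning such a delay should count inclusions over time in their own strain.

You film within fifteen minutes, and the sibling photographs show inclusions at that moment. Your conclusion requires no assumption about how long they last, so proceed as follows.

1. Code the videos so that the scorer cannot tell the groups apart. Count thrashes over the same interval for every worm, using one definition of a thrash.
2. Check each batch's photographs to confirm that induction worked.
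3. Average the rates within each of the four groups in each batch. The batches are your independent replicates.
4. For each batch, subtract the unlit fusion mean from the lit fusion mean. Unlit siblings are the right baseline because the fusion impairs movement even without induction.
5. Make the same subtraction for Cry2olig alone, since those animals can have mild movement defects after illumination.
6. Subtract the second difference from the first. Plot the four resulting values and report their mean with a 95% confidence interval, using a t distribution with three degrees of freedom.

An interval entirely below zero supports a light-induced swimming deficit beyond that seen with the tag alone. You can say that it was measured while inclusions were present, although this comparison cannot separate their immediate effects from damage accumulated during the three days. Your schedule can stay as it is.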